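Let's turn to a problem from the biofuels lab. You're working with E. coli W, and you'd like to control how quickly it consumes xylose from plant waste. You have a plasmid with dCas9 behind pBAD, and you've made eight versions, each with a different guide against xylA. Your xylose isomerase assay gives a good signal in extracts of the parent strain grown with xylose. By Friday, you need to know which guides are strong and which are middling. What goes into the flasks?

Put in the xylose, and leave the arabinose on the shelf. E. coli prefers arabinose, so the standard 0.2% can turn down xylA all by itself. A matched control would reveal that, but you'd still have little signal for ranking guides. Where does your dCas9 come from, then? The promoter leaks. With gusA, that leak can deliver around a hundredfold knockdown. We can't assume the same here, so first compare a few promising guides with a no-guide strain. If they repress well, carry on. If none does, creep up from a trace of arabinose, keeping only doses that leave control activity intact.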